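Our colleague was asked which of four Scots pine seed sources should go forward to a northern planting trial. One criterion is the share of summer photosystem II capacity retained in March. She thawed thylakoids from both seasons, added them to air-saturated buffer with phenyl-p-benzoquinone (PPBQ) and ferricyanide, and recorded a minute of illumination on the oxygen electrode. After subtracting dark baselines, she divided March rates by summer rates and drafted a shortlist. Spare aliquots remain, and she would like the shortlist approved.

The shortlist should wait until the samples have been measured from zero oxygen. Pine thylakoids consume oxygen in the light, apparently around photosystem I, and her acceptors do not prevent this. Dark subtraction cannot remove a reaction that light switches on. In air, uptake can cut a summer trace short within about half a minute and turn a March trace negative despite substantial PSII activity. Her ratios therefore exaggerate the loss, and a seed source with stronger uptake could be rejected unfairly.

She should handle every spare aliquot as follows.

1. Calibrate the electrode and add 0.5 mL of 50 mM HEPES-KOH (pH 7.5), 5 mM MgCl₂ and 100 mM sorbitol at 10–12 °C, with 250 µM PPBQ and 500 µM ferricyanide. Thawed thylakoids need no uncoupler.
2. Close the chamber and pass nitrogen through a needle until the reading is zero, depriving the uptake reaction of its substrate.
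3. Add 50 µg of chlorophyll in darkness and keep bubbling until the reading is zero again, usually 8–10 seconds. Skipping this leaves the oxygen that arrived with the sample.
4. Shut off the gas, seal without bubbles, and immediately illuminate for 60 seconds.
5. Select an early linear window, since newly made oxygen can restart uptake. Multiply the drift-corrected slope (nmol/mL/min) by the volume (mL) and by 60, then divide by chlorophyll (µg) to obtain µmol O₂/mg chlorophyll/h. Record the 60-second yield as well, and label both as net values.
6. Run matched aliquots in air. Lower or reversed traces there reveal oxygen-dependent interference. This check matters because purging has been tested on few biological replicates.

She can then recalculate each March-to-summer ratio from the purged rates. Real seasonal loss should remain, but the order may change. Seed sources should be separated only where their differences exceed the variation among trees.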